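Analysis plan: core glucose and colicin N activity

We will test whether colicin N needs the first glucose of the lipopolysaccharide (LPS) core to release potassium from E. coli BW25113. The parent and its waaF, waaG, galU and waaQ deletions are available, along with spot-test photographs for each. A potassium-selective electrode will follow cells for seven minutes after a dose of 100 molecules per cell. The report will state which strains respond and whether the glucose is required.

**Strain roles.** We will analyse waaG and galU separately. Deleting the transferase WaaG prevents glucose attachment, whereas deleting GalU restricts UDP-glucose supply and can be leaky. With about a million LPS molecules per cell, even a hypothetical 1% remainder would outnumber our dose a hundredfold. We therefore expect that galU may respond almost like the parent.

The primary negative control will be waaF, which blocks an earlier backbone transfer. The waaG strain will test the glucose requirement. Both galU and the branch mutant waaQ will count as possible responders.

**Pilot.** Every strain will first be tested by efflux at the planned dose and duration. Spot tests will not assign controls, because partial sensitivity can accompany either strong or absent efflux, and full sensitivity can conceal reduced efflux.

**Acquisition.** We will suspend five billion washed, mid-log cells in 6 ml at 37°C, avoiding high salt because 300 mM NaCl prevents LPS binding in vitro. Cells will reaccumulate potassium for about five minutes. Colicin will be added one minute after the baseline stabilises, with readings every five seconds. The amount is 100 × (5 × 10⁹)/(6.022 × 10²³) mol, or 0.83 pmol.

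**Calculation.** Each trace will be zeroed at addition and corrected for that strain's untreated drift. Relative activity will be the mutant's corrected initial slope divided by the parent's, assessed over at least three independent runs. Only strains matching their untreated controls will be called non-responders.

**Interpretation.** Flat waaG traces will support a glucose requirement even if galU responds. In that event, we will examine LPS from both strains, since residual receptor is a plausible explanation that needs measuring. Conclusions will apply only to this dose and time window, and a flat trace will not be taken to mean that growth is unaffected.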